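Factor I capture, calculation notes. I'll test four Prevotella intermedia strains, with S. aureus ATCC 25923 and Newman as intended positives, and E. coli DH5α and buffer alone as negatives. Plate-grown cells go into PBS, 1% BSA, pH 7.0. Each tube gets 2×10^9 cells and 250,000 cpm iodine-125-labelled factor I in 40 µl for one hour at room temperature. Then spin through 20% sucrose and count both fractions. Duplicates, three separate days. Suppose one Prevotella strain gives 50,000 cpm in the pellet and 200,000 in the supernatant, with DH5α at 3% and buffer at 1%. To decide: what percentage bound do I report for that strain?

I'm relying on a method suited to sturdy bacteria such as staphylococci and streptococci, which pellet through sucrose while free protein stays above. Prevotella cells are also much denser than 20% sucrose, so that property carries over. They could trap more fluid than DH5α, but explaining this pellet would take 8 µl of the 40 µl mixture crossing the cushion, which seems implausible.

The method also assumes the ligand survives, and Prevotella is proteolytic. However, cleavage would more likely release label than create a signal nearly seven times that of DH5α.

Could BSA mask binding, particularly on the S. aureus controls? It would have to compete for the same sites or sequester factor I, and I have no particular reason to expect either. Its usual effect is to reduce nonspecific sticking, and this strain clearly binds in its presence. Even a weak S. aureus result would not alter this strain's fraction.

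I would report 20% bound, calculated as 50,000 divided by the 250,000 cpm recovered, which accounts for all the input. I would show DH5α at 3% and buffer at 1% alongside it. If a buffer-subtracted value is wanted, it is 19%, labelled as such.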